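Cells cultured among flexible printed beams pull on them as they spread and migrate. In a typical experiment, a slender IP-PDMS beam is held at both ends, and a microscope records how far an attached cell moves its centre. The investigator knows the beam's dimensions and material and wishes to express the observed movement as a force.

Measure the beam's lateral stiffness in liquid with a calibrated AFM cantilever, check linearity, and multiply by the live deflection. Calibration in air can overstate force about sixfold, since immersion itself softens the beam. Subsequent warming or two days in medium changes little. Calculation is no substitute: an immersed beam may still be three to eight times stiffer than models without prestress predict, so these should not rescale the measurement either. Both ratios derive from a single design and should be remeasured for others.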